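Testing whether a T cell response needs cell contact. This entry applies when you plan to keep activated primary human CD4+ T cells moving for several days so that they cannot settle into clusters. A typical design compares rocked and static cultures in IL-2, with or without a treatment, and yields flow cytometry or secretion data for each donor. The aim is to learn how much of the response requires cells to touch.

Rocking can lower surface CD25 and ICAM-1, even in 50 IU/mL IL-2. For outcomes that depend on these proteins, a simple comparison may give contact too much credit. Results differ between labs, so establish what happens in your setup.

1. Begin with about three donors, and activate each donor's cells as one batch. This gives every arm the same starting state.

2. Divide each batch between identical static and rocked plates, with equal volume, density and feeding. This is the most important step, because it leaves motion as the only imposed difference.

3. Include your usual static format if it differs. Going from 24-well to 12-well plates roughly doubles the area, which might lower the markers without motion.

4. Confirm that rocking reduces clustering and leaves viability intact. Otherwise you may be measuring damage, or failing to limit contact.

5. Stain CD25 and ICAM-1 over time. Sampling at the split, at about 48 hours and at the assay is a workable way to see when any shift develops.

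6. Record intensity across all live cells along with percent positive. Cells can lose signal without leaving the positive gate.

7. In untreated cells, calculate log2(rocked intensity / static intensity) for each donor and marker. A value of -1 means a halving. The size of the shift is not established, so choose final donor numbers from your own mean and spread.

8. If there is a treatment, calculate log2(treated / untreated) separately for static and rocked cultures. Each ratio is valid for its own condition, and comparing them within donors shows whether rocking changes the treatment's effect.

9. Decide using the final donor set. If neither format nor motion shifts either marker, keep the usual comparison and report both as stable. If only format matters, match the plates. If rocking moves either marker in either direction, state that outcomes may reflect agitation and cell state as well as contact.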